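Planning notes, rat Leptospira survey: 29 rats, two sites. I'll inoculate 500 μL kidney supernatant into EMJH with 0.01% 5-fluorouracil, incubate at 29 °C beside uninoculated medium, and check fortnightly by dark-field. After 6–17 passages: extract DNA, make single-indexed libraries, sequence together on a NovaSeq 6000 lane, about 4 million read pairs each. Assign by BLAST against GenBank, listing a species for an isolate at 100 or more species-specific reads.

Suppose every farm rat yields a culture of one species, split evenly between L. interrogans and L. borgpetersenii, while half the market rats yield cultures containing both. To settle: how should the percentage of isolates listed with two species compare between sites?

Your cultures would give 0% mixed at the farm and 50% at the market, but the listing depends on what happens to the reads. The main problem is pooling single-indexed libraries on a NovaSeq 6000. Its patterned flow cell chemistry allows index hopping, typically affecting roughly 0.1 to 2% of reads, and with only one index a hopped read is accepted as belonging to another sample.

At 4 million pairs per isolate, that means roughly 4,000 to 80,000 misassigned pairs each. With both species well represented in the pool, about half would come from the other species. Even if only a quarter of those were species-specific, a pure culture would receive roughly 500 to 10,000, against your threshold of 100. That threshold is just 0.0025% of the pairs. BLAST will identify these reads correctly as the second species, and uninoculated medium checked by microscopy cannot reveal the problem.

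Carry-over during 6 to 17 passages could also create mixtures, but it would require actual transfer events and should be sporadic with careful handling. Passaging could conversely eliminate the slower-growing species, although your scenario has both surviving in half the market cultures. Neither is likely to rival hopping, which affects every library.

You should therefore expect close to 100% of isolates to be listed with two species at both sites, hiding the real difference. Use unique dual indexes, remove free adapters, and include known pure cultures of each species in the pool to measure background. Set a proportional threshold well above that background, and confirm mixtures by species-specific PCR on DNA that never entered the pool, ideally including the original kidney material. With those changes, you should recover about 0% at the farm and 50% at the market, provided the minority species is abundant enough to detect.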